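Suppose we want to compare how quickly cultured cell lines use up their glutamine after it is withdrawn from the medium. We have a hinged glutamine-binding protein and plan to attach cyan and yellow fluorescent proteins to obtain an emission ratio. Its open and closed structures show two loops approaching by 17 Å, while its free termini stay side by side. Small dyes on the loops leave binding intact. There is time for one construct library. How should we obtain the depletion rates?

The rates depend on a working sensor, and the library should be built on the termini. The loops promise more movement, but two bulky insertions can disturb folding or closure even where dyes are harmless.

FRET efficiency is E = 1/[1 + (r/R0)^6], where r is the separation and R0^6 is proportional to the orientation factor κ². Tightly tethered fluorophores can therefore report closure by turning. This explanation is likely but unproven, and terminal fusion is only a first choice.

Build donor–linker–intact protein–linker–acceptor, and cross all available native and circularly permuted donors and acceptors to sample different orientations. Record spectra at low and high glutamine, keeping clones whose two peaks reproducibly move in opposite directions. Vary each linker independently over three, five and seven residues, then confirm reversible FRET by donor lifetime. If the library fails, try exposed loops away from the pocket.

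Finally, titrate with glutamine, competing amino acids and mixtures, and recalibrate in the cytosol. Only then convert ratios into concentrations and fit the depletion rates.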